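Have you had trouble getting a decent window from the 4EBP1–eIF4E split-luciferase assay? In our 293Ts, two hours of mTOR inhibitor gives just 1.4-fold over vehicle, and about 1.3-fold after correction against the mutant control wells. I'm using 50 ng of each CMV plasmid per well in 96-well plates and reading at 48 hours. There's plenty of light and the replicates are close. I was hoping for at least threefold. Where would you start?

I'd start by cutting the DNA about tenfold and reading at 24 hours. In 293Ts, 50 ng of each CMV plasmid for 48 hours probably gives enough protein to drive association regardless of treatment, and excess 4EBP1 may be incompletely phosphorylated. Both raise the vehicle signal, and you have light to spare.

On one plate, try 0.5, 1.5, 5 and 15 ng of each plasmid alongside your current condition, topping up to 100 ng with empty vector. Add 1:3 and 3:1 ratios around 5 ng. Treat triplicates with vehicle or 250 nM Torin1 for two hours, and choose the best fold change that stays at least tenfold above untransfected background.

If the window stays small, check these in order:

- The inhibitor may be incomplete. Rapamycin and its analogues suppress 4EBP1 phosphorylation poorly, so use Torin1 or another active-site inhibitor, and compare one, two and four hours.
- Basal mTORC1 activity may be low. Crowded cells in spent medium are already partly inhibited, so aim for 60 to 80% confluence and refeed with complete medium two hours before dosing. Pipette gently, as 293Ts lift easily.
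- The tags may be limiting. Test the alternative orientations, and if this is NanoBiT, confirm that you have SmBiT, since HiBiT binds LgBiT on its own.

The quickest way to distinguish these is to blot sister wells for total 4EBP1, phospho-S65 and phospho-T37/46. Weak endogenous phosphorylation in vehicle points to culture conditions, while phosphorylation surviving treatment points to the inhibitor. If endogenous protein responds but the fusion doesn't, suspect expression or tag placement.

Your mutant correction changes little, so a general effect on luciferase is unlikely to be the main problem. Keep those wells at matching DNA amounts.

Threefold is a reasonable goal, though not guaranteed. If titration only gets you partway, move to a weaker promoter such as HSV-TK or a low-expressing stable line. With tight replicates, twofold can be enough, even for screening if Z′ exceeds 0.5.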